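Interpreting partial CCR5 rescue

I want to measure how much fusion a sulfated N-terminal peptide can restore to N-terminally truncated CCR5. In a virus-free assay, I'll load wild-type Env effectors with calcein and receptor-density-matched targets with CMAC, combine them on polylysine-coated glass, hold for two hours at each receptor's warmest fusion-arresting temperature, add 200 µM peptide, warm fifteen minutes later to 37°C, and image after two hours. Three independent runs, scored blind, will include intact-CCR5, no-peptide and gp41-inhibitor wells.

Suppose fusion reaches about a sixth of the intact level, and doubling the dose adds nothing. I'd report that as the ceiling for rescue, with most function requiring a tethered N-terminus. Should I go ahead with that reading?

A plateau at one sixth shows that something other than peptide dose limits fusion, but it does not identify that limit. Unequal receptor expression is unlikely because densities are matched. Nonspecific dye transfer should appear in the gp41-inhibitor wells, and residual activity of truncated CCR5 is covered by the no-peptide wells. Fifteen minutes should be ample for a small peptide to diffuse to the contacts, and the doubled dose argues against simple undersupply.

But does binding the peptide finish the job? Env must then engage the truncated receptor, and that step probably needs the peptide already bound. Intact CCR5 gets two arrested hours to assemble complexes, whereas truncated CCR5 effectively gets fifteen minutes. If engagement is slow, most of it must happen at 37°C, where triggered Env can inactivate first. Extra peptide cannot speed a step that follows its binding, so this schedule could produce the plateau by itself.

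I would not report a ceiling yet. Add 200 µM peptide as the cells are combined and keep it present through the two-hour hold and warming, alongside the late-addition wells. Hold at the truncated receptor's own warmest arresting temperature, determined with peptide present, because the colder setting for intact CCR5 could stall engagement. If rescue rises, the original limit reflected timing.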